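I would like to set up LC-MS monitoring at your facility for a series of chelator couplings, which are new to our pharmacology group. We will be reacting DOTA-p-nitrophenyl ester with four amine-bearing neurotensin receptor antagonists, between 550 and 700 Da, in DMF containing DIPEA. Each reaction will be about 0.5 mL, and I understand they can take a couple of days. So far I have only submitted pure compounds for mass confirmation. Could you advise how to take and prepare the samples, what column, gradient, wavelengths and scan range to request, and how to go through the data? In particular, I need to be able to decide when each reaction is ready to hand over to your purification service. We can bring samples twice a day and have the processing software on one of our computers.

Request a short acidic C18 run with UV and positive electrospray. Hand each reaction over once the amine is below about 5% of its starting level or has stopped falling despite fresh ester, and you have dealt with any nitrophenyl adducts as described below.

Sample each amine before adding ester, then the reaction at one hour and twice daily. Dilute 2 µL into 200 µL of 20% acetonitrile in water with 0.1% formic acid, aiming for about 0.1 mM. Spin it down and submit promptly in polypropylene vials. The acid stops the coupling, and dilution prevents DMF from distorting peaks. Include a blank and an ester-only sample on day one.

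These settings are a good start:

- Use a 50 × 2.1 mm C18 column at 0.4 mL/min and 40 °C, injecting 1 to 2 µL.
- Run 5 to 95% acetonitrile in water, with 0.1% formic acid, over 8 minutes, then hold for 2. Divert the solvent front from the MS.
- Record 210 to 450 nm, extracting 254 nm for your compounds and 320 nm for nitrophenol.
- Scan m/z 150 to 1500.

For each amine of monoisotopic mass M, extract M + 1.0 for starting material, and M + 387.2 and half of (M + 388.2) for product. The doubly charged ion may dominate. Active ester appears at 526.2, and hydrolysed DOTA at 405.2 in the front, if undiverted. A peak 53 Da above the product is its iron complex. Also look for later peaks 121.0, 242.0 and 363.1 Da above the product (steps of 60.5 when doubly charged). These are product carrying extra nitrophenyl groups, which purification would discard.

Use the masses to identify peaks, then compare amine and product UV areas, since ionisation differs greatly. Nitrophenol barely registers in positive mode and also forms by hydrolysis, so it does not measure conversion.

- If amine is falling and ester remains, keep going.
- If amine remains and ester is gone, add 0.5 to 1 equivalent.
- If both remain unchanged, add DIPEA, then try 40 °C.
- If coupling has finished and adducts are present, stir at 70 °C for about 3 hours before acidifying or concentrating, testing stability on an aliquot first. Resample to confirm that they have gone and the product has grown.

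At handover, bring the latest trace, expected ions, scale and solvent, and flag any overlap with nitrophenol. Freeze reactions that must wait.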